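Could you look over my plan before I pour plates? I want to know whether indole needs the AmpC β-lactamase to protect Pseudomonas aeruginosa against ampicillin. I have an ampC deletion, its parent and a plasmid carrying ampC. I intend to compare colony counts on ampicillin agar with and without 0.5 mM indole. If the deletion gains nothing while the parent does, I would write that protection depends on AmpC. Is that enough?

A P. aeruginosa ampC mutant on ampicillin agar is unprotected at one indole concentration and protected at another, and the same is true of oprM and mexB mutants. A negative at 0.5 mM therefore cannot support your sentence.

First adjust ampicillin for each strain until both lose most of their colonies, to a similar extent, without indole. Then spot dilution series on LB agar with 0, 0.25, 0.5, 1 and 2 mM indole, pouring an antibiotic-free partner for every plate. Bag each concentration separately.

After 24 hours, calculate colonies with ampicillin divided by colonies without it at each concentration, treating blank spots as detection limits. Look for a repeatable increase over the zero-indole value. Don't insist on the parent's level, since how completely protection returns is still uncertain. If the parent shows no increase, repair the assay first.

Should only the parent respond, try 0.05 and 0.1 mM too. A requirement within that range would need failure throughout, plus rescue by your plasmid. If even one dose protects the deletion, write that AmpC is not strictly required, though it may contribute.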